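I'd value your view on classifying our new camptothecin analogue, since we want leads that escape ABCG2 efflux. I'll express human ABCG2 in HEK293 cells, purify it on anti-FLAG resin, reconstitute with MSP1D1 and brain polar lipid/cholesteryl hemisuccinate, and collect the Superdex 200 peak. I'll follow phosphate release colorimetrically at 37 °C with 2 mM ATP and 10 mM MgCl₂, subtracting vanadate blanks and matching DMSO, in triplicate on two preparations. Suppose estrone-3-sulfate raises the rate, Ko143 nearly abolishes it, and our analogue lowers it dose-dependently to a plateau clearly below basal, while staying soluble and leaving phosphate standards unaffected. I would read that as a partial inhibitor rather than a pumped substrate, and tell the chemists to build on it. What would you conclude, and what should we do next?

Your readout is phosphate, so I first ask whether the decrease is real. Unaffected standards argue against interference with colour development, matched DMSO covers the solvent, and maintained solubility makes precipitation an unlikely cause of the plateau. Vanadate subtraction and near-complete inhibition by Ko143 tie the activity to ABCG2, while stimulation by estrone-3-sulfate shows that the protein responds to a substrate. I therefore accept that your analogue probably slows its ATP turnover.

Where the analogue goes is a separate question. A nanodisc has both faces in the same solution, so any molecule pumped across simply rejoins the pool it came from. Nothing in this assay records that movement. Meanwhile, purified ABCG2 hydrolyses ATP substantially without added drug, through uncoupled cycling or perhaps in response to the surrounding lipid and sterol. A substrate whose transport cycle is slower than that basal cycle will lower the rate as it occupies more transporters, eventually reaching a plateau at its own turnover rate.

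That is the same curve a partial inhibitor would give. The remaining hydrolysis could be powering export of your compound, and even slow export could matter at low drug concentrations. Your controls show how one substrate and one strong inhibitor behave, but they cannot exclude this possibility. The scaffold adds to my concern, since topotecan and SN-38 are both pumped by ABCG2. Lactone opening could alter the apparent potency, but controlling it would not resolve the ambiguity.

I would conclude that the analogue probably interacts with ABCG2 and remains at real risk of efflux. I am confident these data cannot classify it, though unsure which answer will emerge. Before the chemists build on it, I would add one experiment: measure accumulation of total analogue by LC-MS in ABCG2-expressing and matched parental cells, with and without Ko143, at low, nonsaturating concentrations, using topotecan as the positive control. Lower accumulation that Ko143 restores would indicate a substrate, whereas equal accumulation, with topotecan clearly exported, would support advancing it.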